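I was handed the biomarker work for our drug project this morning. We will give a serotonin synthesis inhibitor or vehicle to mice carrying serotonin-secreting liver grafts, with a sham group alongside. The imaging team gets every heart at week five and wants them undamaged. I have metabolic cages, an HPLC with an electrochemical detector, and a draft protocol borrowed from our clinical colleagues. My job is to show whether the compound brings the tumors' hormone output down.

First I need a marker that separates vehicle mice from shams, or the drug will have no excess to remove. The clinical draft uses the urinary metabolite 5-HIAA. In mice like ours, that can barely move even when the right valves are remodeling, so I could end up thinking the grafts never secreted. Mice may divert the surplus into glucuronidation, though that is only a hypothesis here.

Could I use blood? Peripheral samples may miss the excess, probably because the lungs clear it first, and I can't risk a needle in the right ventricle.

So my primary endpoint will be serotonin itself in urine. It can climb severalfold and tends to follow valve size. I'll keep 5-HIAA as a secondary endpoint.

I'll request ten mice per arm, since deaths, failed collections and poor scans may leave seven. Each mouse gets its own metabolic cage for its last 24 hours, and the urine goes straight into the freezer. After thawing, I'll spin it at 2,000 × g for ten minutes at 4°C and bring it to pH 2–3.

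I'll read unconjugated serotonin electrochemically after C18 separation, with standards from 50 to 5,000 nM. Levels will be tiny, so I must settle the dilution and quantification limit on sham urine first. With creatinine from the same tube, I'll calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

Then I'll compare vehicle with sham, and drug with vehicle. I'll also plot every mouse against its tricuspid and pulmonary volumes and check that the left valves look normal.

How far can I trust this? Support comes from one model at one time point, other labs report mixed results, and tracking treatment is an extension. Before dosing starts, I'll run both analytes in a few grafted and sham animals. Adding nonsecreting grafts would help me exclude a general tumor effect.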